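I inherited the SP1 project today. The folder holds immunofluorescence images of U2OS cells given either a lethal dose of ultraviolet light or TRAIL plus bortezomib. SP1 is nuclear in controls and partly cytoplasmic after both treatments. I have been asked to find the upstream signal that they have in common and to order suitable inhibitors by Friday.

I don't yet know that there is a common signal. One treatment might move SP1 selectively while the other spills nuclear proteins generally. Inhibitors could mislead me, since anything that keeps cells alive may keep nuclei sealed.

My first order will therefore be an antibody to SP3, a nuclear paralog whose long forms are of similar size. A lamin could stay put even in damaged nuclei. If SP3 seems to share SP1's regulation, I'll substitute an unrelated soluble nuclear protein.

I'll stain both identically in U2OS cells under both treatments, at matched times before rupture. After subtracting background, I'll divide integrated cytoplasmic signal by cytoplasmic plus nuclear signal, judge changes against the spread of untreated replicates, and check by fractionation.

Wherever SP3 also leaves, I'll record that release isn't specific to SP1, without claiming leakage unless an inert reporter escapes too. Wherever SP1 leaves alone, I'll call it selective relative to SP3 and move on to single agents, inhibitors and knockdowns. Whether cytoplasmic SP1 affects death will need its own depletion and rescue experiment.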